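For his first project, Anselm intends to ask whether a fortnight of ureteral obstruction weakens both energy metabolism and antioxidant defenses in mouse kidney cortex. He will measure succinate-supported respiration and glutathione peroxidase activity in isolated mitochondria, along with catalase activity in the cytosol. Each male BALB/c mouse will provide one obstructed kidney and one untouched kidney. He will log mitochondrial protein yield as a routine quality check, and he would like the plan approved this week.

Setting each untouched kidney to 100% is the usual first move, and it would distort both halves of this project. That kidney's mitochondria lose about half their ADP-stimulated respiration on succinate, so the respiratory damage would look too small. Meanwhile, mitochondrial glutathione peroxidase and cytosolic catalase activities rise only on the untouched side, so Anselm could mistake a gain there for a loss in the obstructed kidney. His quality check would give no warning, because yield on the untouched side stays normal.

He should add sham-operated mice, harvest them after the same fortnight, and preferably sample the operated side. Respiration should be run on succinate with rotenone. For each assay, he should display all three groups and calculate obstructed minus sham and untouched minus sham. The first answers his question. The second permits using the untouched kidney as a control only if its confidence interval excludes a meaningful change in that assay.

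I would approve the plan once shams are included as the reference for respiration and both enzymes.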